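Warmed to 37°C, a Triton X-114 extract splits into two layers, and lipid-anchored proteins enter the detergent one. Aggregated proteins partly stay behind, probably with their anchors buried, unless first unfolded with guanidine.

On nickel columns, some proteins flow past despite carrying a histidine tag that should hold them. A night in mild detergent improves capture, possibly by exposing the tag. Both methods depend on a molecular handle being within reach.

Exercise.

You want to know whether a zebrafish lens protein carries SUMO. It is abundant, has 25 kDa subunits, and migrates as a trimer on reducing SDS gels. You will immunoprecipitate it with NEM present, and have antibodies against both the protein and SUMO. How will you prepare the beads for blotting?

Solution. The protein remains packed during the assay, and packing can put a handle out of reach. Here SUMO is the handle and its antibody does the grasping, so a modified trimer might appear bare. This happens with certain kinases, but remains a suspicion for lens proteins.

An SDS-resistant oligomer can mask SUMO while staining well for the protein itself, so probe its separated subunits. Keep a trimer-preserving reference, and give other portions prolonged incubation in reducing 2× SDS loading buffer, provisionally 5, 15, 30 and 60 minutes at 95°C. Select the shortest treatment giving nearly complete conversion to monomer. If SUMO was masked, a band recognised by both antibodies should emerge around 40–45 kDa.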